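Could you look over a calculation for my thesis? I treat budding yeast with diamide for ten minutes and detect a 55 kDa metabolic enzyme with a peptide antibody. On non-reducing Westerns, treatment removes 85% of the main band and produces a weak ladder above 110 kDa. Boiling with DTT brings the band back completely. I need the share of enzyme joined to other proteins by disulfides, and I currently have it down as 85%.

That number measures lost antibody signal. A reversible modification could leave much of the enzyme at 55 kDa while preventing its detection, and your weak ladder makes this worth testing. Boiling with DTT would restore the band whether the enzyme was hidden or complexed. A diagonal gel distinguishes the two, because you reduce only after the species have been sorted by size.

1. Repeat the treatment alongside an untreated culture. Before breaking the cells, block thiols with 100 mM N-ethylmaleimide (NEM) for five minutes.
2. Mix prestained markers into both lysates to trace the diagonal. Run each slowly in two non-reducing lanes, and blot one directly.
3. Cut out the remaining lanes and incubate them in 500 mM DTT at 65 °C for 15 minutes. Titrate DTT on extra strips until recovery levels off. Take particular care here, since monomer that stays hidden inflates your answer.
4. Place each strip across a second gel, cover it with reducing buffer, run, and blot.
5. Measure D, the 55 kDa spot on the diagonal. Sum the other 55 kDa spots, released from larger species, to get C. Keep all signals unsaturated and on one scale.
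6. Calculate the complexed share as C/(C + D). Subtract it from 0.85 for a rough estimate of hidden monomer, assuming the untreated enzyme was all detectable monomer.

For controls, confirm that reduced lysates contain equal amounts of enzyme and that a known disulfide dimer falls below the diagonal. Also compare reduced samples made with and without NEM, which can itself weaken binding.

The result is semiquantitative, as very large complexes may barely enter the gel. Evidence for masking is qualitative and limited to one protein, so let your own gel decide. Meanwhile, write that diamide causes a DTT-reversible loss of monomer immunoreactivity and the appearance of larger species.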